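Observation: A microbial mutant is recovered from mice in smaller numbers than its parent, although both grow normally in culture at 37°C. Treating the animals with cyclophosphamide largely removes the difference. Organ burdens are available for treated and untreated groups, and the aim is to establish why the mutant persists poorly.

Check heat sensitivity before crediting immunity. Mice approach 38°C nightly, where a mutant that is healthy at 37°C may fail. Cyclophosphamide can cool them by about 1°C, so even mutant-specific rescue could be thermal.

Measure the mutant-to-parent growth rate ratio at verified temperatures of 36, 37, 38 and 39°C, and record both groups' core temperatures around the clock. If the ratio is lower at untreated temperatures, warm treated mice to match controls. Rescue that then disappears points to cooling. Evidence for this mechanism is limited, so confirm it in your model.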